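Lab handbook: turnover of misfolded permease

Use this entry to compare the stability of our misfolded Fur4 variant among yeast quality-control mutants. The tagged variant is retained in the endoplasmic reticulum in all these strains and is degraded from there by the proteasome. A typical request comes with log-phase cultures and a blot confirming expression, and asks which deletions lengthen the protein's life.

1. Add cycloheximide to 0.1 mg/ml to stop synthesis. The drug can conceal recycling of endocytosed Fur4, but this variant never reaches the surface or endosomes, so an ordinary chase is appropriate.
2. Harvest equal volumes at 0, 15, 30, 60 and 90 minutes into cold trichloroacetic acid, which halts degradation.
3. Blot within the linear range and normalize to time zero, because starting levels vary.
4. Fit the fraction remaining to exp(−kt) and compare half-lives, ln(2)/k, with wild type. A longer half-life indicates slower degradation.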